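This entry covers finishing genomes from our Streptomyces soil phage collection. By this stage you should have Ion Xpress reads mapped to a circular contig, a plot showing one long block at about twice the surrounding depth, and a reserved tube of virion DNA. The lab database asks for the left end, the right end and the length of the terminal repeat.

Confirm both ends by run-off Sanger sequencing before entering either as exact.

1. Take the strongest read-edge peak near each border of the block as provisional. Loss of terminal DNA moves peak and border together, so even a perfect match can lie about 75 bp inside the real end.
2. Design an outward-facing primer within the repeat, 150–250 bp from each peak. You need both because an accurate end does not vouch for its partner.
3. Sequence the reserved DNA directly, continuing well past each peak. A PCR product would show its own ends, and another library could repeat the original error.
4. Record the base before the untemplated A where the trace falls to about half height. The drop occurs because one repeat copy stops while the other carries on.
5. Recalculate the repeat length, since the peaks may have understated it.
6. If traces are unavailable, enter "ends approximate, either possibly about 75 bp further out; length a likely minimum." Leave the coordinates unadjusted, because that distance has little evidence behind it and larger errors are possible.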